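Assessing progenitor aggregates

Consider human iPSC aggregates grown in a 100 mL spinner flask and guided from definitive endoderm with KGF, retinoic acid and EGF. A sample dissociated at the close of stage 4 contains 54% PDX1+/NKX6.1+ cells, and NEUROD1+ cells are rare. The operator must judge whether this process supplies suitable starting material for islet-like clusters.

First co-stain for CDX2 and express the triple-positive cells as a proportion of all PDX1+/NKX6.1+ cells. When BMP goes uninhibited, apparent progenitors can harbor an intestinal program associated with very poor endocrine yield, however rare premature differentiation may be. A large proportion calls for a trial of 50 ng/mL Noggin spanning stages 2–4. Losing CDX2 is not proof of competence: both sustained Noggin and a stage 2 pulse of LDN193189 can reduce it, but expect better differentiation only from the former. Because supporting data are sparse, verify any modification by parallel induction and C-peptide/NKX6.1 staining.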